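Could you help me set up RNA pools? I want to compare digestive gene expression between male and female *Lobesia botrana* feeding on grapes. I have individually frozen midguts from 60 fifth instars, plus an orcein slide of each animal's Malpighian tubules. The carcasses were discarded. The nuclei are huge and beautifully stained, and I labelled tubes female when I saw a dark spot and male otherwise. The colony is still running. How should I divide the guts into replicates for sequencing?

Please hold off on pooling, because some tubes labelled male may contain female guts. Your spot is sex chromatin, made of W chromosome copies. In this species it is clear in third instars but tiny or absent in the highly polyploid nuclei of fifth instars, even with excellent staining. Females in the male pools would shrink real expression differences, and pooling cannot be undone.

Here is what I would do.

1. **Relabel the existing tubes.** Read many nuclei per slide and accept a consistent body as female, even a small one. Mark every negative as undetermined. Smaller nuclei are worth searching, but that fallback is untested, and finding nothing still does not establish a male.
2. **Collect new fifth instars and sex them by their gonads.** This matters most. Identify testes or ovaries as you remove each midgut, then freeze the gut promptly. Third instars would be easier to score by staining, but would answer a question about a different stage.
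3. **Build the pools from those animals.** Make several independent pools per sex, with equal numbers of guts in each. Collect and process both sexes together, since comparing old females with new males would confound sex with batch.
4. **Check your slide scoring.** Fix the new larvae's tubules briefly in Carnoy fixative, stain with 1.5% lactic acetic orcein and score them blind. The fraction of known females scoring positive is your sensitivity, s. There is no standard value, as the evidence is qualitative and comes from a single colony or population.
5. **Describe the first batch cautiously.** With F females and U undetermined, its female fraction lies between F/60 and (F+U)/60. If known males never score positive, F/(60 × s) estimates it, but cannot tell you which tubes are male.

Even if your original labels split evenly, keep the undetermined guts out of the sex-specific pools.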